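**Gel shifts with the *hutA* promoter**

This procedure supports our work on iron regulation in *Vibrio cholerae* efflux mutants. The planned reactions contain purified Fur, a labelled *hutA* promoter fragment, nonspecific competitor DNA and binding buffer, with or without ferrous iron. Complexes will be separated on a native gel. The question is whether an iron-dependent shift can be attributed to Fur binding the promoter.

Interpret this assay in the usual way. Added iron is ambiguous in living RND-deficient cells in rich medium, where CpxR raises *hutA* and iron also turns Cpx off. These reactions contain no Cpx proteins, so that route cannot contribute.

1. Prepare metal-depleted Fur and fresh ferrous solution. Carried-over metal can support binding without added iron, and ferrous iron oxidises readily.
2. Titrate Fur against a fixed amount of probe, with and without iron, under oxygen-free conditions. The paired series shows how binding depends on the metal.
3. Include probe with iron but no protein, to check that the metal alone does not alter migration.
4. Challenge the complex with excess unlabelled promoter and, separately, unrelated DNA. Preferential competition by the promoter shows specificity.
5. Leave EDTA out of the gel and running buffer, since it can strip metal from Fur.

If the shift requires Fur, strengthens with iron and is specifically competed, record it as iron-dependent binding of Fur to the *hutA* promoter.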